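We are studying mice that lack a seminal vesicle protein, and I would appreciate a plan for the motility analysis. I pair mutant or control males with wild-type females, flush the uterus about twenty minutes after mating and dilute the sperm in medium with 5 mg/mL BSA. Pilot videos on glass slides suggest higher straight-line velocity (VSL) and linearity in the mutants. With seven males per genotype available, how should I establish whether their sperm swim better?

First secure a surface on which these cells can swim freely. Expect about three quarters of fresh ejaculated mouse sperm to stick to glass by their heads, even with BSA. They keep beating, so the tracker may call them motile. If a fraction f stays attached, mean VSL falls to roughly (1 − f) times its free value. Your mutants could simply be less sticky.

Filtering the pilot tracks would leave a possibly atypical minority. Waiting also fails, because many cells remain stuck after hours of capacitation, and those that escape tend to be hyperactivated.

1. Dip warm, clean slides and coverslips in molten 0.5–1% agarose in water, drain them and let them dry to a thin film. This recipe comes from general practice, so you must verify it. Do not count on a BSA precoat.
2. Build chambers with the coated sides facing inward and spacers of about 100 µm. Rehydrate with 37°C medium and drain the excess.
3. Load portions of one fresh uterine flush into coated and uncoated chambers. This is the essential check. Epididymal sperm cannot substitute, because they would look fine on either surface.
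4. Watch both sets of videos and classify motile cells as free, intermittently attached or continuously attached. Look for a stationary head with an active tail.
5. Accept the coating if attachment is roughly 10% or lower and flagellar activity is preserved. Otherwise, inspect the film for gaps or try poly-HEMA, then retest.
6. Record all fourteen males' samples at the same short interval after mating and flushing, since adhesion changes with time.
7. From tracks with no attachment, calculate VSL and linearity, which is VSL divided by curvilinear velocity. Compare genotypes using each male's means.
8. Report every male's attached fraction. If it differs by genotype, rerun the analysis with attached tracks included and say whether the conclusion holds.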